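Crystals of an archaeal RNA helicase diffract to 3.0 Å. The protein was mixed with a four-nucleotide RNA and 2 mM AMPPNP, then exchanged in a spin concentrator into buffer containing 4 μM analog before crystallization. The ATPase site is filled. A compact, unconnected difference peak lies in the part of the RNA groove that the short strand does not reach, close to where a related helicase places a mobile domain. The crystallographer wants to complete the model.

Try AMPPNP in that peak before any borrowed domain. The reason starts with the groove, which binds bases and phosphates and was partly empty while the analog was millimolar. Exchange leaves approximately 4 μM + f × 2,000 μM, with f the fraction of original solution remaining, and bound molecules stay with the protein. Neither the final recipe nor a filled ATPase site therefore excludes another copy.

Look for a flat, stacked base with phosphates beside basic residues. A good fit suggests a by-product of sample preparation. This explanation has little direct support, so test crystals prepared without AMPPNP.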